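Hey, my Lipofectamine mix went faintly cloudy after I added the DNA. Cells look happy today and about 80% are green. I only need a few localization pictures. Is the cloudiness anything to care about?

No, faint cloudiness is normal. The lipid and DNA form complexes that scatter light, and with happy cells and 80% green, your transfection worked well. Go ahead and take your pictures, ideally 24 to 48 hours after transfection.

A few things will help you get good ones from this batch:

- Choose dim to moderately bright cells that are flat and well spread. The brightest ones often have aggregates or protein spilling into compartments where it doesn't belong.
- For live imaging, swap into warm medium without phenol red to reduce background. Hoechst at about 1 µg/mL for 10 minutes will mark the nuclei.
- For fixed images, use 4% paraformaldehyde for 10 to 15 minutes at room temperature, wash three times in PBS, and mount in antifade with DAPI. Avoid methanol, which can destroy GFP fluorescence.
- Use a 60x or similar oil objective if the cells are on #1.5 coverslips or a glass-bottomed dish. If they're on ordinary plastic and you need fine detail, replate some onto glass today and image tomorrow.
- Keep the exposure below saturation, and look at a nonexpressing neighbour to judge autofluorescence.

If you plan to name a particular organelle, add a marker for it. If the signal is spread evenly through the nucleus and cytoplasm, compare it with GFP alone, which looks much the same. Capture five to ten fields while you're at the microscope and keep the raw files, so the pictures you choose are representative.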